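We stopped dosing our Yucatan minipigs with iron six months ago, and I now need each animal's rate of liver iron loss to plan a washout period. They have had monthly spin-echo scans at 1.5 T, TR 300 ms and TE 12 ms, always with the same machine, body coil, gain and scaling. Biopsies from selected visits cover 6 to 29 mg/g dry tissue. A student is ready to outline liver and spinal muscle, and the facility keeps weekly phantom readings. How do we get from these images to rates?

Your rates will be only as precise as the monthly iron estimates, and I would base those on liver brightness alone. The usual division by muscle guards against scaling changes that your protocol already prevents. With a short TR and iron below roughly 34 mg/g, it can instead add muscle variation to every time point and blur a slow decline.

Begin with the phantom readings. Gradual brightening of the images would look like iron loss, so make sure the record is flat. If it reveals a shift in scale, raw values across that shift cannot share a curve, and you will need a reference.

Have the student sample a homogeneous patch of central liver, around 10 × 10 mm, avoiding vessels and ghosting. Its mean is S. An equally sized paraspinal patch on that slice provides the comparison.

For visits with biopsies, fit ln(iron) = a + b × S. Enter S as measured, include pig as a random effect, and let the residual spread change with signal. Darker livers hold more iron, so b should come out negative.

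Run that model again with liver/muscle as the predictor. Judge the two by their scatter between 6 and 29 mg/g, because rank correlation can hide a difference. Then exclude each pig entirely, predict its biopsies and plot the percentage discrepancies. Stay with liver alone unless muscle reduces the error. This check matters because the advice has a narrow evidence base and has not been validated in fibrotic liver.

Now convert every scan using exp(a + b × S), and plot ln(iron) against months for each pig. If the decline is straight, its slope is −k, and the time to reach a target is ln(current iron/target iron)/k. Obtain intervals by resampling whole pigs for the calibration and including the uncertainty of each slope. Treat targets below 6 mg/g, or times beyond your follow-up, as extrapolations.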